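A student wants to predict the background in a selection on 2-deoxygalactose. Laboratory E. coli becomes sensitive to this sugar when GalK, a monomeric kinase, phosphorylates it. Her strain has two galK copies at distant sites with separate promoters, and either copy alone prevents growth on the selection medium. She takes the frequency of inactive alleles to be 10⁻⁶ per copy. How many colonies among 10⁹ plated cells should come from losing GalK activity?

Multiply the two frequencies, and expect essentially no colonies from independent loss of both copies.

To see why, let f be the chance that a given copy is inactive. Exactly one copy is inactive with probability 2f(1 − f), and both are inactive with probability f². If a fraction d of single-copy mutants can grow, then N cells yield N[2f(1 − f)d + f²] colonies.

Everything turns on d. For a drug-activated oligomer, d can be large, because ordinary assembly-defective subunits trap normal ones, particularly when the drug induces the mutated locus above the others. The first term then dominates, and the frequency can stay near its single-copy value.

Here GalK is a monomer, so a defective molecule leaves its neighbors working. Either copy also supplies enough enzyme during selection. Thus d is effectively zero, and the expectation is Nf² = 10⁹ × 10⁻¹² = 0.001 colonies.

Gene conversion between copies and mutations elsewhere, such as those affecting uptake, fall outside this calculation. She should plate as planned, include a single-copy control, and check both loci in survivors.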